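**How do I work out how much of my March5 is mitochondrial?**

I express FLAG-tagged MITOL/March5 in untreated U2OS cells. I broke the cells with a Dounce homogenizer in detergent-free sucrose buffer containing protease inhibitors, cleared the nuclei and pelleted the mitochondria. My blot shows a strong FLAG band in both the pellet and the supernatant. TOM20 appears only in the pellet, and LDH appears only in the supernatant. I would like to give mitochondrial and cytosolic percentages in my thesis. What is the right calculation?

**Best answer**

A substantial share of tagged MITOL can leave mitochondria during fractionation, despite its four transmembrane segments. TOM20 can stay behind, so your clean markers do not establish a cytosolic pool. There is no fixed correction factor, and you will need a new preparation.

The ATPase p97/VCP may keep extracting MITOL after lysis, which protease inhibitors would not prevent. Split your harvest, and homogenize half with the p97 inhibitor NMS-873 in the buffer, starting at 10 µM, and half with vehicle. Work quickly on ice. Don't pretreat the culture, as that blocks real relocation.

Clear the nuclei, spin at 3,000 × g, and spin that supernatant at 100,000 × g. Blot equal cell equivalents of the input and all fractions for FLAG, TOM20, PMP70 and LDH. The released share is the final supernatant divided by the sum of all three fractions, which should match the input.

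A lower share with inhibitor suggests release after lysis. The drug's separate benefit is unproven, so if nothing changes, titrate it and test whether release grows as the homogenate stands. Confirm the location by imaging intact cells.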